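A size exclusion column is meant to reveal a protein complex by carrying its members through together. However, partners joined by opposite charges may part on the way, as salt screens their attraction and the column dilutes them. In general, a test can destroy a weak association and then report that there was none.

**Exercise**

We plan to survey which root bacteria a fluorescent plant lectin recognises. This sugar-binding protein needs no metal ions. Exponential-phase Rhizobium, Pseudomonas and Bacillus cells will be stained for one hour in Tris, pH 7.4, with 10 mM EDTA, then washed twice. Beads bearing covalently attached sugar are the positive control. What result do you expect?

**Solution**

The targets must stay attached throughout a procedure that weakens attachments, and whatever comes loose will be discarded unseen. As salt undermines the complex, EDTA undermines outer membranes and S-layers, here by removing cations. The washes, like the column, finish the separation.

Expect bright beads, but possibly too few labelled species. EDTA can conceal binding by S-layer homology domains, probably by releasing surface ligands, and this lectin warrants the same suspicion.

To settle it, examine every species untreated as well, including any thought to lack the sugar. Split each culture into 50 mM Tris-HCl, pH 7.4, with and without 10 mM EDTA, stain identically and score intact cells. Use the untreated portions to decide which bacteria the lectin recognises.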